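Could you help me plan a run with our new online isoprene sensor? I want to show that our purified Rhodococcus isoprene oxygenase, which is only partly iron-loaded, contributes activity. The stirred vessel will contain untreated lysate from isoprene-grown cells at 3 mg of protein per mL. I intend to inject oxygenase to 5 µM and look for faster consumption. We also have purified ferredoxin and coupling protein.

Under those conditions, oxygenase added alone cuts the lysate's rate by about half, so your injection would make active protein look useless. Adding it together with ferredoxin and coupling protein, all at 5 µM, roughly doubles the rate instead.

Record traces for lysate with buffer, lysate with the two partners, and lysate with all three proteins, matching lysate content and volume. The partners might speed up the native enzyme by themselves. Inject the three proteins together, and credit your oxygenase only with the increase over the partners-only trace.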